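A hasty reader, seeing a protease cleave a smaller share of plasma protein as the plasma gets more concentrated, would conclude that the protein inhibits the enzyme. Yet dialysing the plasma removes the trend. Small solutes that arrive with the protein, possibly salts, are holding the reaction back. In general, a weak result may describe a sample's companions more than the substance being studied.

**Worked case**

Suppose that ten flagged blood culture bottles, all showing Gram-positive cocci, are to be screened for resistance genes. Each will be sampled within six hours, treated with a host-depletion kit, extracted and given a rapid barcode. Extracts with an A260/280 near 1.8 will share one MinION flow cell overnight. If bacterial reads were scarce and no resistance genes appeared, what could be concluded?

Here too, a sensitive process receives more than its intended input, and such extras tend to push results downward. The DNA corresponds to the plasma protein, the pores to the protease, and probable leftovers from depletion to the solutes. Depleted extracts can destroy pores rapidly despite a normal A260/280. Nothing could therefore be concluded about the genes, and calling them absent might overlook a resistant organism.

The remedy differs, because dialysis rescues plasma, whereas cleanup may not rescue these extracts. Omit the depletion. Flagged broth already yields about 60–70% microbial sequence, so the greatest possible gain is around 1.6-fold. Extract 1–1.5 mL directly with an inhibitor-removal kit, and use a 1.8× bead cleanup whenever A260/230 falls below 2.2. Pool only extracts that pass, filter out human reads in software, and aim for 25× coverage before interpreting a missing gene.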